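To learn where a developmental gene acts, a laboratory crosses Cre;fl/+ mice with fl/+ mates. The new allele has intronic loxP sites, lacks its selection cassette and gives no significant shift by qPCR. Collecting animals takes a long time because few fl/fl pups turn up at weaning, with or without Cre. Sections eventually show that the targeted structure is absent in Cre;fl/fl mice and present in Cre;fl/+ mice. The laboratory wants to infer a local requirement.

Homozygotes are scarce even without Cre, which Cre-driven deletion in those pups cannot explain. Each parent transmits the allele half the time, so a quarter of conceptions are fl/fl. If their relative survival is s, their share of Cre-negative weanlings is f = s/(3 + s), giving s = 3f/(1 − f). A value well below one suggests that the allele is harmful as built. Confirm this in a Cre-free intercross, and genotype embryos.

Two routes therefore lead to the missing structure. Cre may remove a working gene locally, or the insertions may suppress protein everywhere while leaving RNA for qPCR to detect. Both predict affected Cre;fl/fl mice and healthy Cre;fl/+ mice.

The predictions diverge in Cre-negative fl/fl animals. Score them beside stage-matched wild types and both Cre genotypes, assay transcript and protein on consecutive sections before the structure vanishes, and examine other organs for null traits. Intact protein and anatomy favor the local route. Partial damage leaves only the remainder attributable to Cre. Identical damage indicates a constitutive hypomorph, and localization then requires another allele or tissue-specific rescue.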